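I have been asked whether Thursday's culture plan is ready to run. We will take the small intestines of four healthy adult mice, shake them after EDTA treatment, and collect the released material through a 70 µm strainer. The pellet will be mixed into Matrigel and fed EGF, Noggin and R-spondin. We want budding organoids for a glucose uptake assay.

Freshly isolated cells going directly inside a gel make me pause. Resting cells may need to spread on something before they wake, though that explanation is tentative. Collagenase/dispase digests of the adult gut wall give spheroids from only about a third of mice when embedded immediately, and do much better with an hour on set gel before being covered.

That problem needs the population left behind in the wall, however. We are collecting what EDTA releases, which is crypts, with stem cells that are already cycling. There is nothing dormant that we need to rouse.

So the plan is ready, because an attachment period is unnecessary for crypt organoids. I will resuspend the pellet in cold Matrigel, set the domes at 37°C, and add the medium as written, keeping R-spondin in every feed.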